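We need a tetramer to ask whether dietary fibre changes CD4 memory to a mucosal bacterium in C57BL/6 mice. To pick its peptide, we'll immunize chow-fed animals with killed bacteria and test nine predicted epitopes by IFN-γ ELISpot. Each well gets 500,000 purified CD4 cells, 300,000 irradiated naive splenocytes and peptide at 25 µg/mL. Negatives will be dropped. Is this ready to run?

People often worry that purified CD4 cells have nothing to present antigen to them, but your splenocytes cover that. My concern is the mismatch between a broad stimulus and a narrow readout. An animal answering a great many epitopes at once probably devotes few cells to most of them, and a few cells look like background. Here the bacterium supplies that crowd of epitopes, and your nine may be minor members. You could drop a peptide whose tetramer would have detected cells after colonization, and stall the diet experiment for want of a reagent. How often this happens is unknown.

I would reverse the screen before starting. Build up the rare cells by injecting 100 µg of each peptide subcutaneously, with 25 µg LPS in incomplete Freund's adjuvant. Twelve days later, plate as you intended, adding wells of whole killed bacteria to see whether processing yields the epitope. Titrate that dose, with 10⁸ as a starting point. After subtracting no-antigen counts, demand higher responses than in adjuvant-only mice to both peptide and bacteria, and retest pooled hits separately. Confirm the resulting tetramer in colonized versus sham-treated mice before you commit the diet cohorts.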